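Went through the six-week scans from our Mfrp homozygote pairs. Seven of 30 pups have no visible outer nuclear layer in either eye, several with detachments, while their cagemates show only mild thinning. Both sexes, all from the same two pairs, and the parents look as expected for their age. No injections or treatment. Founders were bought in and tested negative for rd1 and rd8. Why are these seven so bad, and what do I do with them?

Most likely a second recessive mutation is segregating, and I'd suspect Pde6b rd10 first. Bought-in Mfrp stock can carry it, and rd1 assays miss it. Seven of 30 fits carrier parents, and Mfrp alone doesn't erase that layer by six weeks. Light damage is unlikely with cagemates spared.

Sanger sequence Pde6b exon 13 for c.1678C>T in the seven and their parents. If it's rd10, the pups will show T alone and the parents overlapping C and T peaks. Retest rd1 and Mfrp too, in case of a mistyped founder or stray mating. If that explains nothing, sequence whole genomes of two or three affected pups and their parents, looking first at retinal degeneration genes.

Exclude the seven from studies, recording why. Save DNA, confirm the loss histologically in two, and keep a few for test crosses. Stop breeding stock from both pairs and their offspring, since about two thirds of the mild siblings will be carriers. Rebuild from mice cleared by genotyping or test crossing, or buy fresh founders, and tell the supplier. Type all new breeders for rd10 alongside rd1 and rd8, and scan their first litters at four and six weeks.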